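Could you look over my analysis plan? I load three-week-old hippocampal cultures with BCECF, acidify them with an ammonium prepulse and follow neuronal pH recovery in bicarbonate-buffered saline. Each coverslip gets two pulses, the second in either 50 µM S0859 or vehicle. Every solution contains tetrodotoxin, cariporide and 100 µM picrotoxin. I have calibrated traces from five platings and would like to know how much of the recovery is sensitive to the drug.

A quick comparison of raw slopes could mistake unequal acid loads for inhibition, since recovery speed depends on pH. Compare your traces at the same intracellular pH.

With S0859 in neurons, I also ask whether GABA-A receptors contribute to the signal. At 50 µM it can silence them within minutes, so a readout that depends on them needs receptor controls and an independent test of the transporter. Your picrotoxin, however, is present during both pulses in both groups. Those receptors are already blocked, and the standard analysis applies.

Choose a pH that all the recoveries pass through, and fit a short line around it to obtain dpH/dt. For each coverslip, divide the second rate by the first to give a ratio, R. The drug-sensitive fraction is 1 − R_drug/R_vehicle, which allows for rundown between pulses. Calculate it within each plating, then give the mean and confidence interval across platings. Report this as the S0859-sensitive share of recovery, the usual pharmacological estimate of sodium-bicarbonate cotransport.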